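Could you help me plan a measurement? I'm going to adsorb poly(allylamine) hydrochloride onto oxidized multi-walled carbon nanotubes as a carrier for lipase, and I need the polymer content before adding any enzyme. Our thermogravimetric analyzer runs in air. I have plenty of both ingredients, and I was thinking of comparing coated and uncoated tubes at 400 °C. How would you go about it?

The standard approach subtracts the uncoated tubes' loss and calls the rest polymer, but it assumes that coating leaves the tubes' burning unchanged. With quaternized hyperbranched poly(ethyleneimine) on such tubes in oxygen, the early loss greatly exceeds the blank plus the nitrogen-based polymer content, likely because some of the support burns too. Whether ordinary polyamines in air do this isn't established, so I wouldn't presume yours is exempt.

Rinse away free polymer and dry the carrier. Get nitrogen mass percentages, N, for the carrier, the original tubes and your polymer in the same salt form you applied, since counterions affect the value. Then use:

Polymer wt% = 100 × (N_carrier − N_tubes)/(N_polymer − N_tubes)

If you'd like a number from your analyzer, first combine weighed dry tubes and polymer in water near your expected ratio and dry them unwashed. A blank-corrected loss clearly larger than the polymer fraction you weighed in means it overestimates.

Go into the lipase work with the nitrogen estimate, and let the thermogram simply show that the tubes are coated.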